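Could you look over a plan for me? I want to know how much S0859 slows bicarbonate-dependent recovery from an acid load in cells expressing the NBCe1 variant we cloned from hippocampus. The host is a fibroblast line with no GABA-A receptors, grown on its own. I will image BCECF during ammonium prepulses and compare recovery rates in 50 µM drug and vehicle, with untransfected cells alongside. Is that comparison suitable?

Yes, it is. S0859 can mislead when a measurement depends on GABA-A receptors, because at this dose it shuts down their responses in mature hippocampal cultures. Your dishes contain none of those receptors, so there is no such signalling to lose, and an agonist test would add nothing.

Calibrate the dye, measure recovery slopes at the same intracellular pH, and compare drug with vehicle. Use the untransfected cells to see how much of the drug-sensitive recovery comes with your construct. Go ahead with the experiment as you have designed it.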